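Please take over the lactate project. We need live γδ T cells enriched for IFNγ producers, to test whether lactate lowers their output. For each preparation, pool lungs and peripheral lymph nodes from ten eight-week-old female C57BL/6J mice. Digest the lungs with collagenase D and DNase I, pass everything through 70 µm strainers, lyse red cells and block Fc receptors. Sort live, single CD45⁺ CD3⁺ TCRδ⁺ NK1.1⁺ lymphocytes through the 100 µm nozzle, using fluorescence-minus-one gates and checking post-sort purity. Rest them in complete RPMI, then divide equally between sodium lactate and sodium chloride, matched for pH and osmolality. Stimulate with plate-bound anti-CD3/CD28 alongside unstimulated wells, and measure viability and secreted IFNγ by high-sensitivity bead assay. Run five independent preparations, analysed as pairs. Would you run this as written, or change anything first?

Sorting live IFNγ producers requires a surface proxy, since intracellular staining would kill the cells. NK1.1 is not detectable in every mouse strain, but C57BL/6J expresses the recognised form, and on γδ T cells it marks a subset strongly biased towards IFNγ rather than IL-17. CD27 would capture a broader population, but the aim is enrichment, so missing some producers is acceptable. Requiring both CD3 and TCRδ excludes conventional NK cells and αβ NKT cells, with Fc blocking and purity checks guarding against contamination.

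Yield is the next concern, because this is a minority of an already scarce population. As a rough estimate, lungs and nodes from ten mice should provide thousands to a few tens of thousands of sorted cells. That is modest, but there are only four conditions, and a sensitive bead assay should detect IFNγ from a few thousand stimulated cells per well. Collagenase D is relatively gentle on surface markers, and the wide nozzle limits sorting damage. The proportions from lung and node may vary between preparations, but each paired comparison draws on the same pool.

Antibodies against CD3 and TCRδ could partly activate the cells or blunt restimulation. However, the cells are rested, both arms share that history, and unstimulated wells will reveal background secretion. Lactate could also appear suppressive through acidity, sodium load or cell death. Matching pH and osmolality against sodium chloride addresses the first two, and the viability measurement addresses the third. Serum contributes some lactate to complete medium, but this small background is common to both arms. The comparison therefore tests added lactate at a fixed pH, which fits the stated question.

None of these risks appears large enough to justify altering the protocol. Cell recovery is the least certain element, but the pooling and sensitive readout already allow for it. There is good reason to be fairly confident of an interpretable result, and the experiment should go ahead as written.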